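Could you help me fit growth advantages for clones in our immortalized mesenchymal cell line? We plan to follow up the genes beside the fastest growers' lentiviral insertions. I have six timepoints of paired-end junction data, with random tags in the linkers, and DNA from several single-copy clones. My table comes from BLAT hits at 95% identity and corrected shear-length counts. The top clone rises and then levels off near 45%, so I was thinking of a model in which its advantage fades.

Rebuild the abundance table before fitting any growth model. Large clones exhaust the available shear lengths, even with correction, so your plateau could hide continued expansion. The true winner could also be missing, because one flank that differs from the reference can make nearly all its reads fail 95% identity. Either error would distort your gene shortlist.

Save the linker tags, then realign with BWA-MEM without an identity cutoff. Require three exactly matching genomic bases at the junction and at least 60 aligned bases. Keep repeat-overlapping reads only at high mapping quality, set ambiguous hits aside, and merge positions within about seven bases. Divide each site's distinct tags by the total across sites.

Evidence for these biases comes from one cell line, so test yours. Each single-copy clone should give one major site. Dilute one into polyclonal DNA across 0–100%, including 50% and 75%, choose settings by mean squared error, and fix them for all timepoints.

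Then fit the growth rates. Consider a fading advantage only if tag and read fractions also level off.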